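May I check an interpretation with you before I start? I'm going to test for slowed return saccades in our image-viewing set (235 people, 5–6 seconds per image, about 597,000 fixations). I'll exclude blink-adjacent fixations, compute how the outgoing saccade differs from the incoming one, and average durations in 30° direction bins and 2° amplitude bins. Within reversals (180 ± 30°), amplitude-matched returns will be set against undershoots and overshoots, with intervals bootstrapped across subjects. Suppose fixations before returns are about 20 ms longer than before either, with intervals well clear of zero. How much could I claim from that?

My first concern is what the binning does besides summarizing. A 30° deviation on a 6° saccade misses the earlier fixation by about 3°, so my returns will include near misses. That would dilute a delay confined to the old location. It could hide a small effect, but with 20 ms already visible, it mainly means that exact returns might be slower still.

I also wonder whether sorting by amplitude selects fixations that differ for ordinary motor reasons. Reversing direction takes time, but all three groups are reversals. A steady dependence on saccade size would place returns between undershoots and overshoots, so it would need a pronounced peak at the matching amplitude to explain this result, which seems unlikely.

Blink exclusion might preferentially remove long fixations, but I see no reason for it to spare returns while trimming both neighbouring groups by 20 ms.

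I would claim that, in these viewing data, saccades back to about the previous fixation location are preceded by fixations roughly 20 ms longer than other reversals. That is a spatially specific delay beyond the general cost of turning round, consistent with temporal inhibition of return. It does not establish the mechanism or show that people return less often.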